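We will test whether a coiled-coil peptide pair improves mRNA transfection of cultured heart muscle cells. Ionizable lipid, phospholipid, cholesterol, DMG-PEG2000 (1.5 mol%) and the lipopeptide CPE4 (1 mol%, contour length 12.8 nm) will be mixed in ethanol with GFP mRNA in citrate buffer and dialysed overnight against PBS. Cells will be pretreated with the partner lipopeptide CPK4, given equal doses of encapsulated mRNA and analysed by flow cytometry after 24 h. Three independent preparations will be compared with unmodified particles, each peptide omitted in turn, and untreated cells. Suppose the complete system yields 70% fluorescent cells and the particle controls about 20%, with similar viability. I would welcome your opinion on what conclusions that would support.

If this result led you to a wrong conclusion, one place to look would be the particle surface, where PEG might bury CPE4 and prevent pairing. At 1.5 mol%, however, PEG2000 forms a fairly sparse, flexible layer roughly 3 to 4 nm thick. The 12.8 nm contour length overstates CPE4's usual reach, but leaves room for it to be accessible, and DMG-PEG also sheds in serum. Shielding severe enough to prevent binding should make the complete system resemble the condition lacking CPE4. A result of 70% against 20% argues strongly against that.

Another possibility is that cationic CPK4 simply makes membranes more permeable, or that CPE4 produces a better particle. Either would have to explain a 50-point gain, yet each peptide alone gives none. Matching the encapsulated dose and finding similar viability also make unequal loading or selective survival poor explanations.

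The step your controls cannot see lies between binding and translation. Pairing could fuse particles with the plasma membrane, improve endosomal escape, or just hold more particles on the cell for ordinary endocytosis. Increased attachment alone could plausibly produce the whole effect, so a claim of fusion is where you would most likely go wrong. Distinguishing these routes would require uptake and trafficking measurements with labelled mRNA, supported by endocytosis inhibition.

The result would support your hypothesis that the peptide pair improves functional mRNA delivery to these cultured heart muscle cells. It raises the GFP-positive fraction about 3.5-fold at 24 hours, requires both partners, as expected for coiled-coil recognition, and carries no evident viability cost. Report fluorescence intensity too, since 3.5 times as many positive cells need not mean 3.5 times as much protein. The entry route, cardiac selectivity and performance in vivo would remain open.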